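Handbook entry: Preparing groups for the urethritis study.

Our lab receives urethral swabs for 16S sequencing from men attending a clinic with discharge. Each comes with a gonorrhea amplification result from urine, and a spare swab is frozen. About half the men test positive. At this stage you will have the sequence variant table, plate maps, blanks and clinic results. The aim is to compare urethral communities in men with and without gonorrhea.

Copying the clinic's results straight into the group column can put infected men among the controls. Deleting their gonococcal reads as contamination then removes the sign that anything was wrong. The urine test has the better detection limit, but it cannot detect organisms that never entered its specimen.

1. Calculate how many misses to expect. The infected fraction of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. At 50% prevalence and near-perfect specificity, sensitivities of 98%, 95% and 90% give about 2%, 5% and 9%. If a similar share of negatives have reads, missed infection is enough to explain them.

2. Search every library for gonococcal variants before assigning groups. Check that the database can assign them, and treat matches as provisional, because short 16S regions separate Neisseria species poorly.

3. Inspect the blanks and plate maps. Contamination remains a leading explanation if blanks carry comparable counts or the reads follow heavily loaded neighboring wells.

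4. Extract the spare swab from each test-negative man with reads, and run gonococcus-specific qPCR in replicate. This is the deciding step. Reusing the sequencing extract would simply reproduce any contamination already in it.

5. Run blanks and men negative by both methods alongside. Similar positivity in those men would undermine the confirmation. The evidence for this procedure is limited and concerns chlamydia in women, so assume no particular confirmation rate here.

6. Relabel confirmed men as infected, and save the clinic labels so that the analysis can be run both ways. The new label reflects DNA at the sampled site and does not establish viability or spread.

7. Keep every clinic-positive man in the infected group. Sequencing misses infections too often for absent reads to clear anyone.

8. Plot read abundance against qPCR burden in infected men. A rising trend, even with scatter, supports a biological source for the reads.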